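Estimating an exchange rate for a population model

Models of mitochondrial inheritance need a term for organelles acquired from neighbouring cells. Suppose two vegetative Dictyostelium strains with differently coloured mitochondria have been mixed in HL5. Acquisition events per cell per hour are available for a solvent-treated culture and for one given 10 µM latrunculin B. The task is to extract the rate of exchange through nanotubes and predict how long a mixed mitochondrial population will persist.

The prediction depends chiefly on the background rate, and neither culture supplies it. Although latrunculin often removes mammalian nanotubes, this dose increases those of Dictyostelium some 25-fold. The induced tubes can contain mitochondria and may rely on microtubules. Using that culture as background can yield an exchange term that is too small or below zero, and every simulation inherits the error.

Background must instead be measured in 50 µM cytochalasin D, applied for 20–60 minutes at 22 °C and maintained throughout, with solvent matched. The model input is then:

k = rate in vehicle − rate in cytochalasin D.

Before accepting k, inspect living cells under vehicle, each drug separately and both combined. Tubes should be abundant with latrunculin alone and effectively absent wherever cytochalasin is present.

Strictly, k is a cytochalasin-sensitive rate, because feeding and crawling may also be impaired. The drug's effect on organelle transfer is not established. Confirm passage through tubes by time-lapse imaging, and run the model with smaller values of k to see whether the prediction holds.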